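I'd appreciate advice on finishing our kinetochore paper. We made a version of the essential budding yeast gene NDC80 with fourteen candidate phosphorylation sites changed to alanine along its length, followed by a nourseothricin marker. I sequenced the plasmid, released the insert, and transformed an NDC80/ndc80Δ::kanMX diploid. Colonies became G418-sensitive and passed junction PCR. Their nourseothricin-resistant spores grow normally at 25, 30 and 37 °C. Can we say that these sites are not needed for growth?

First sequence all of NDC80 from haploids of several independent transformants. The diploid's wild-type chromosome can erase substitutions during integration without disturbing your markers or junctions, so those healthy spores may be partial mutants. Inspect all fourteen sites, especially those farthest from the marker, and count reverted ones as untested. If losses recur, put the full allele with its own promoter on a centromeric plasmid, transform the deletion heterozygote, and sporulate. Recover spores carrying deletion and plasmid, resequence, and compare their growth with wild-type NDC80 on the same vector.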